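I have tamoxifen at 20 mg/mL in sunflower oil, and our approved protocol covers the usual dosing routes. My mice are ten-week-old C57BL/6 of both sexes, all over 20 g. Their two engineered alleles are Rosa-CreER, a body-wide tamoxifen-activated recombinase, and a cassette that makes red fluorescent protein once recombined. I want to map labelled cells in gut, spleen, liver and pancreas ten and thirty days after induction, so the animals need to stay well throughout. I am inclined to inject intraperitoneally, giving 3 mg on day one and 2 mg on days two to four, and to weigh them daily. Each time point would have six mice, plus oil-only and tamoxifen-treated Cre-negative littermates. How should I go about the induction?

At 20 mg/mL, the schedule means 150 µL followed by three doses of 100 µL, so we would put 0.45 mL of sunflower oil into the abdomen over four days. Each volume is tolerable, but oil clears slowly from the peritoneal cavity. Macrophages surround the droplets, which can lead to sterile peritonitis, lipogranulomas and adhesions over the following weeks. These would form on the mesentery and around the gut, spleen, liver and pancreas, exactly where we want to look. Yet these are ordinary volumes, and such reactions usually remain slight and near the surface, where we can recognise them by comparison with the oil-only mice. Would our induced allele make them worse? One that sensitized cells to stress might, but ours only produces red protein, so we have no reason to expect unusually fragile organs.

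The drug comes to at most 150 mg/kg initially and 100 mg/kg thereafter, within the usual adult range. Tamoxifen or CreER activity may cause passing weight loss, which we are already watching for. Recombination will also continue for some days after dosing, but that matters little for maps made at ten and thirty days.

We should inject intraperitoneally as intended, using 150 µL once and then 100 µL daily for three days, with the same controls and weighing. Keeping the stock sterile and varying the injection site are sufficient precautions. We can be fairly confident that the mice will stay well and that all four organs will be labelled.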